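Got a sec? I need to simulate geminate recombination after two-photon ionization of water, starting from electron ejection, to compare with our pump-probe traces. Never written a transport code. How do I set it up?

You can skip the transport code. Electrons localize and solvate within about a picosecond, and slow-electron cross sections are too uncertain to predict where. The usual approach is to represent ejection by a distribution of starting separations, fit its width, and simulate only diffusion and reaction.

I'd write a short Brownian dynamics script:

- Start each trial with OH at the origin, hydronium about 0.3 nm away, and an electron drawn from a three-dimensional Gaussian. Try a mean distance of 1 nm for 8–9 eV total energy, rising to 3–4 nm near 12.4 eV. The mean is 1.6 times the per-axis sigma.
- Use room-temperature diffusion coefficients of about 4.9, 2.3 and 9.3 nm²/ns for the electron, OH and hydronium, respectively.
- Give each coordinate a Gaussian step of variance 2DΔt, starting with 0.01 ps near encounters and lengthening it when particles are far apart. Add Coulomb drift between electron and hydronium, using an Onsager distance of 0.71 nm.
- React electrons with OH at about 0.55 nm, which reproduces 3 × 10¹⁰ M⁻¹ s⁻¹. Hydronium reacts on only some encounters, so tune its probability to give 2.3 × 10¹⁰ M⁻¹ s⁻¹.
- Average electron survival over about 100,000 trials, convolve with your instrument response, and fit the width and amplitude.

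Test it first with OH alone at a fixed starting separation r. For reaction radius R, survival should approach 1 − R/r at long times, and halving the time step should change little. If fitting is too slow, the independent reaction times method is much faster. If the shape fits poorly, try an exponential starting distribution.

Fit from about 5 ps onward, since the electron's spectral shift distorts earlier signals. Also record traces at two pump intensities. The amplitude should scale quadratically and the normalized decays should overlap, or you may have higher-order excitation or reactions between neighboring pairs.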